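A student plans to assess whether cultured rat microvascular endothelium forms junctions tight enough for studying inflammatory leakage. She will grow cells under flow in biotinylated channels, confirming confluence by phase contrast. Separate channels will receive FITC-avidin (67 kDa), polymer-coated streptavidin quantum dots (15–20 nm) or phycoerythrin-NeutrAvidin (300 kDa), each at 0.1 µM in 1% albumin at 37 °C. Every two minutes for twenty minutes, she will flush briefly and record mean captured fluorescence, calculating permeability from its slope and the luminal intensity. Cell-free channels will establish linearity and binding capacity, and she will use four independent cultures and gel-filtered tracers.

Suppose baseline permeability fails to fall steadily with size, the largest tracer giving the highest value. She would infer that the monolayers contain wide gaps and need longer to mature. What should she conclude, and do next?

If I imagine each tracer arriving at a wide gap, the smallest still diffuses through fastest. Avidin is roughly 7 nm across, so it should outrun a 15–20 nm particle by roughly two- to threefold. Bulk flow through gaps could flatten that difference, but would not readily put the largest tracer ahead. Immature junctions alone therefore explain this result poorly.

Free dye is an unlikely cause after gel filtration. Differences in brightness should largely cancel on normalising to luminal intensity, and the cell-free channels address saturation and nonlinear capture. Repeated flushing might disturb junctions, but these cells are accustomed to flow, and damage would again fail to favour large tracers.

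What else does a tracer meet during twenty minutes at 37 °C? It first touches a living surface that binds and internalises material. Avidin is positively charged and glycosylated, so it can stick to the glycocalyx, and its fluorescein dims in acidic endosomes. Phycoerythrin-NeutrAvidin has quite different surface properties. Polymer-coated dots may bind scavenger receptors or enter vesicles, where they remain bright. Albumin reduces nonspecific sticking but does not stop uptake. A brief flush leaves internalised tracer behind, and mean fluorescence counts it as though it had crossed and bound the substrate. Steady uptake would even give a convincing linear slope, which cell-free channels could never expose. Size is thus entangled with chemistry, and the signal need not represent passage between cells.

I am fairly confident that she risks mistaking tracer-specific handling for leakiness, though I cannot identify the mechanism, and junction tightness remains unresolved. Before extending culture, I would make two changes. She should examine confocal sections with a junctional marker to distinguish tracer beneath junctions from tracer on or inside cells. She should then repeat the size comparison with one chemistry, such as neutral dextrans bearing the same pH-stable dye and NeutrAvidin capture group, sized after conjugation.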